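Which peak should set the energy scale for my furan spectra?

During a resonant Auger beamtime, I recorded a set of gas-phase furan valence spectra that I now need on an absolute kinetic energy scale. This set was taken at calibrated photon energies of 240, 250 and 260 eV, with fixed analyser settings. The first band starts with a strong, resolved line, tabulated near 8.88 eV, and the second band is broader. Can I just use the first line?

Your photon energies all lie more than 20 eV below furan's carbon 1s resonances, which begin around 285 eV, and much further below the oxygen edge. These are direct photoelectron spectra, so yes, use the origin of the first band.

That choice becomes risky when the photon creates a core-excited state. Nuclear motion before the decay can then redistribute vibrational intensity until the origin cannot be identified, and picking a neighbouring peak costs a tenth of an eV or more. In that case, you would compare each band with its direct counterpart and calibrate on the one whose envelope changes least. Your photons cannot reach such a state, so switching to the broader band would only sacrifice precision.

You can follow the ordinary procedure.

1. Look up the adiabatic ionisation energy at full precision, together with its uncertainty, and call it BE_ref.
2. Fit the origin in each spectrum to obtain KE_ref. It is the strong line at the high kinetic energy end of the first band. Include the adjacent vibrational lines if they overlap it.
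3. Calculate Δ = (hν − BE_ref) − KE_ref for each photon energy. Using 8.88 eV, for instance, the origin belongs at 241.12 eV in the 250 eV spectrum.
4. Add each Δ to the whole kinetic energy axis of its spectrum.
5. Convert to binding energy with BE = hν − KE and check that the other bands line up across the three spectra. Their relative heights may differ a little, because cross sections depend on photon energy.
6. Combine the uncertainties of the photon energy, the tabulated value and the fitted position.

The three corrections should be similar. If they differ noticeably, look for an instrumental cause, such as drifting potentials in the gas cell or an error in the photon energy.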